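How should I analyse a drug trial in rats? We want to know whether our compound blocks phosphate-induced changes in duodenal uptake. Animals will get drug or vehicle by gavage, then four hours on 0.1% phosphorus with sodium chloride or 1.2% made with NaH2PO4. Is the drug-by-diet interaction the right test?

Only if "diet" means one thing. When a control omits a whole ingredient, all its effects get one label. An enzyme reaction can likewise need a carrier protein even when that protein can't carry anything, so omission wrongly implicates its chemistry.

Your salt adds acid, which sodium chloride doesn't control. Acidic high-phosphate food can increase uptake, while pH-matched food hasn't reproduced the increase. Your drug might therefore block a formulation effect and be called a blocker of phosphate adaptation.

Acid's role is unproven and published results conflict, so pilot both formulations. For the second, use 41.3 g K2HPO4 plus 17.7 g NaH2PO4 per kilogram, adjust it and the base to slurry pH 7.2, and balance cations. Test your interaction on those matched diets, provided that a response remains to block.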